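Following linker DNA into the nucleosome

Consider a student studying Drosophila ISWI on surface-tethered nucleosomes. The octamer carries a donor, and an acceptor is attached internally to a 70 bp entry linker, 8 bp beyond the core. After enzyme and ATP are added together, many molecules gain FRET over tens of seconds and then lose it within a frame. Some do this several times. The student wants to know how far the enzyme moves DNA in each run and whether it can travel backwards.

Reading each rise as translocation and each fall as reversal can overstate both. The acceptor has to enter the tightly wrapped core, where it may impede sliding and cause the DNA to slip back. Moreover, enzyme binding without ATP can produce a slow rise about half as large, with resets about as frequent. Neither feature alone demonstrates motor activity.

1. Test the substrate first. Remodel the exact entry-labelled construct alongside unlabelled and exit-labelled versions, with identical linkers and conditions, and resolve them on a native gel. Compare product positions and calculate fraction shifted = product intensity / total nucleosome intensity. A deficit confined to the entry-labelled version implicates the label.
2. Record four conditions: nucleosomes alone, enzyme only, enzyme with a non-hydrolysable ATP analogue, and enzyme with ATP. Within one octamer labelling class, and excluding blinking and bleaching, compare peak heights and reset frequencies. Assign only the excess over the controls to hydrolysis.
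3. Examine the falls. A sudden return to the starting value, especially a repeated one, favours slippage over travel past the donor.
4. Limit the claim. If labelling impairs sliding, report that DNA is drawn inward and that resets may be abortive attempts caused by the dye. Infer neither processivity nor intrinsic bidirectionality. Without controls, state both the label and binding caveats.
5. Measure productive steps with an exit-side dye. Keep the entry linker long, because a very short one may support only binding-sized changes.
6. Change the dye or its attachment, and see whether gel sliding and resets change together. Merely moving it outward is inconclusive, since obstruction and continued translocation both predict a similar, later peak.

The evidence for obstruction is limited to one enzyme and label position, a steric cause is unproven, and laboratories' findings differ. Check each new system. If it slides normally and resets require ATP, true reversal or passage beyond the donor remains reasonable.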